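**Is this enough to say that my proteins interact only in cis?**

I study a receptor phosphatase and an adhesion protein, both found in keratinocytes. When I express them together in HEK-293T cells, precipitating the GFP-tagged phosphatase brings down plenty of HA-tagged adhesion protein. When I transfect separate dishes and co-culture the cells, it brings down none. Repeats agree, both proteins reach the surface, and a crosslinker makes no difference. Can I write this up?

A band in a mixing experiment arises when everything the complex needs is present at a cell contact and stays together through the washes. Your design supplies one protein per side. If the phosphatase must pair with adhesion protein in its own cell before capturing more from a neighbour, nothing assembles. Repeats, surface checks and crosslinker cannot replace that missing copy, which keratinocytes would have.

So hold off. Make a second adhesion construct with a cytoplasmic Myc tag that spares binding motifs, and co-transfect it with the phosphatase. A day later, mix those cells with your HA cells, co-culture for about 48 hours, precipitate GFP and **probe for HA**. Only HA is certain to come from another cell.

Include your original mix, one lacking phosphatase, one lacking the HA construct, and lysates combined after separate growth. Keep expression comparable and divide HA by recovered phosphatase. The phosphatase-free lane should be clean, and a real signal must exceed the last two controls.

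Nobody knows how often this requirement applies. If your new mix is negative too, write "trans association was not detected under these conditions".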